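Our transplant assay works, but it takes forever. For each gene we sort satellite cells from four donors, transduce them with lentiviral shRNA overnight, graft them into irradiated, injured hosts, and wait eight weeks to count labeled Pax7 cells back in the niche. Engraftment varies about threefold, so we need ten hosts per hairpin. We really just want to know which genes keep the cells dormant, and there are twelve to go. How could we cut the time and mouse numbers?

I'd pool the hairpins and, if you can get the mice, deliver them straight to satellite cells in uninjured muscle. Your graft activates the cells, so it measures survival, engraftment and return to dormancy together. Knockdown in place asks directly whether they stay dormant, without donors or irradiation.

- Use Pax7-CreER with a conditional TVA allele, and move your fluorescently marked hairpins into RCASBP(A). RCAS favors dividing cells, but repeated intravenous doses can label enough satellite cells to score without touching the muscle.
- Give five daily tamoxifen doses at 75 mg/kg, wait three days, then inject concentrated virus by tail vein on three consecutive days. Success varies between labs, so pilot three mice first. Measure the fraction of Pax7 cells labeled, with EdU during dosing to check for bias toward dividing cells. If labeling is poor, try 20 to 30 µl of concentrated EnvA-pseudotyped lentivirus into the tibialis anterior, checking how much activation the injection itself causes.
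- Wait a week, give EdU in the water for two weeks, then sort labeled cells and compare hairpin abundance in the EdU-positive and negative fractions.
- If you recover too few cells for pooling, test hairpins singly against separate scrambled controls, starting with four or five mice each. At three weeks, count Pax7, EdU and MyoD in labeled single cells, and labeled fibers per labeled single cell for fusion. Control cells should be nearly all Pax7-positive and MyoD-negative, so more MyoD and fusion suggest lost dormancy.

If those mice would take months to import and breed, pooling in your existing assay will be quicker. Use three or four hairpins per gene plus several nontargeting controls, transduce about 30% of cells so most carry one, and graft eight to ten hosts. Sequence hairpins from the input and the recovered satellite cells. Each host carries its own controls, which cancels much of the threefold variation, and one cohort replaces at least 120 hosts. Aim for a few hundred engrafted cells per hairpin, splitting into smaller pools if needed.

Either way, pursue genes where at least two hairpins agree. Dropout alone could mean death or differentiation, and labeled cells may be a subpopulation, so confirm the best two or three in resting muscle, ideally with floxed alleles.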